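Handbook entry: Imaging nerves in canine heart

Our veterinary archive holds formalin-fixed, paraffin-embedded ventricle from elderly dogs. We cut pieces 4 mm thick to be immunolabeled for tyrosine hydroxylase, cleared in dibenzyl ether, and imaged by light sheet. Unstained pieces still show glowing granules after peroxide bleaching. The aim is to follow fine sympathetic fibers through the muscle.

Most people would stain first and then quench with copper, as on slides. In cleared blocks, that dims the labeling too.

1. After bleaching and washing, give three dark hours in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5, to quench pigment before antibodies arrive.
2. Wash in PBS for an hour twice, then overnight, to remove excess copper.
3. Stain and clear without requenching, because suppression lasts weeks.
4. Check fibers and background against untreated and no-primary pieces, because this is a human-tissue method with mixed results across labs.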